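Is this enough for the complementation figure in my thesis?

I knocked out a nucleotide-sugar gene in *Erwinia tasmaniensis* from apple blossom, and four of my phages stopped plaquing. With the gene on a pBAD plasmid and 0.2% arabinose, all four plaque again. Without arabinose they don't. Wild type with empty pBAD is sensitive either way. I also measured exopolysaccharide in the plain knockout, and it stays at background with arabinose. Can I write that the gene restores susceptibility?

**Best answer:** Not yet. Your empty vector needs to be in the knockout, on arabinose plates. Arabinose alone can make a sugar-metabolism mutant sensitive again, even with no obvious bypass, and an already sensitive wild type cannot show that. Your polysaccharide assay doesn't exclude it, since plaques may need less receptor than you can measure.

Run wild type, knockout with empty pBAD and knockout with the gene, each with and without arabinose. Do dilution series for all four phages, because they may differ, and divide each titer by the wild-type titer on the same medium.

Check the empty-vector knockout on arabinose first. If it's still resistant while your construct gives plaques, you have your figure. If it's partly sensitive, claim only the additional gain. If it's just as sensitive, switch to the native promoter or a non-sugar inducer.

The evidence for this effect is limited and not all mutants show it, so yours may be fine. Meanwhile, write that susceptibility returned with plasmid plus arabinose, and that you haven't excluded an effect of arabinose itself.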